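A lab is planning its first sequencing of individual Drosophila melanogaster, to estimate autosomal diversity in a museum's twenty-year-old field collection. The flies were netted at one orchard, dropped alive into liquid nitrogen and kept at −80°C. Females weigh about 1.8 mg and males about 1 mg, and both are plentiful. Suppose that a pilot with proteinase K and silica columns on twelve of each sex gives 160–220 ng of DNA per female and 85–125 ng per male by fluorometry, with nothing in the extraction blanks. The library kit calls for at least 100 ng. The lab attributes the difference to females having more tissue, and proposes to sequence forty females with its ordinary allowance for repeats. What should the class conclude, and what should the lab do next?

I want to see whether tissue really accounts for the extra DNA. Females weigh 1.8 times as much as males, and the midpoints of the yields are 190 and 105 ng, also a ratio of about 1.8. Both sexes give roughly 105 ng per milligram. That does not prove the explanation, but it leaves no excess needing another one.

Sequencing an individual assumes that the tube holds one individual's genome, though, and wild females have usually mated. Could stored sperm inflate heterozygosity? From what I know of this species, a haploid genome weighs about 0.18 pg and a female stores up to about a thousand sperm. That is 0.18 ng, or a thousandth of her yield. Even several thousand from a recent mating would contribute only around half a percent, far from the half of reads expected at a heterozygous site. A retained fertilized egg would usually be too young to add much.

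What about the ovaries themselves? Nurse and follicle cells are polyploid and copy some regions unevenly, but they carry the female's own alleles. That changes depth mainly in heterochromatin and a few amplified regions, which ordinary diversity analyses already filter. Gut microbes and Wolbachia could take some reads, but they occur in both sexes, and nothing here suggests an unusual load. The clean blanks argue against DNA from the reagents.

Twenty years in a museum makes me think of fragmented, damaged DNA, but that expectation belongs to pinned or fluid-preserved specimens. These flies were frozen alive and held at −80°C, and the pilot measured recovery from this very collection. Nor should choosing one sex bias the estimate, since males and females from one orchard share an autosomal gene pool.

All twelve females exceeded the kit's requirement by at least 60 percent, whereas the males straddled it. I am confident that the class can accept the tissue explanation as sound, and the lab should sequence forty females with its ordinary allowance for repeats.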